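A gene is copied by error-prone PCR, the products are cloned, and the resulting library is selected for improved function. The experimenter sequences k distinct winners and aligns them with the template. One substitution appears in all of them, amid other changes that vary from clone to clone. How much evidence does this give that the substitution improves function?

Calling the substitution beneficial credits selection with something inheritance could explain. A template variant too scarce to see can become dominant during amplification or cloning, while its descendants collect different additional errors. Let f be its frequency just before selection. If it is neutral, each winner carries it with probability f, so all k do with probability f^k. For f = 0.9 and k = 5, that is 59%. The evidence thus depends on f, which the template's sequence does not establish. Sequence about four random, unselected clones from that library, and estimate f roughly as the fraction carrying the substitution.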